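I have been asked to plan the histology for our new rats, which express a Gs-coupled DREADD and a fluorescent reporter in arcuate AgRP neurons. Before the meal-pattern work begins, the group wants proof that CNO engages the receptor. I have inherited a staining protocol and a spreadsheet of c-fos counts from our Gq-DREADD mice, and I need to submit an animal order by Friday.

That spreadsheet cannot set my group size. In mouse AgRP neurons, Gq induces c-fos without detectably raising phosphorylated CREB (pCREB), whereas Gs can raise pCREB and drive days of feeding with no detectable c-fos change. CREB regulates Fos, but its phosphorylation does not guarantee induction. I could budget for a difference of tens of percentage points, find nearly zero, and abandon good rats.

The mouse evidence is thin and may not transfer, so I will pilot both markers, with pCREB as the intended primary endpoint. Fasting raises pCREB, so I will use fed rats early in the light phase, starting with 1 mg/kg intraperitoneal CNO and perfusion at two hours. Controls will be receptor-expressing rats given saline and reporter-only rats given CNO.

Each rat's score will be the percentage of reporter-positive cells containing pCREB. The pilot will supply the treatment difference, Δ, and between-rat standard deviation, σ. I then need about 16(σ/Δ)² + 1 rats per group for 80% power at two-sided α = 0.05. Friday's order will cover only the pilot.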